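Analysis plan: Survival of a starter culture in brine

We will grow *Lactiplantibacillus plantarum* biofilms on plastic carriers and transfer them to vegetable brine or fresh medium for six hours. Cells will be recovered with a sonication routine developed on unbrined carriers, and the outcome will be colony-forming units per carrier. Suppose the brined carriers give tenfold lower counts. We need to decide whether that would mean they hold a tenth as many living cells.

We will accept that reading only if both groups disperse comparably. An aggregate yields one colony however many living cells it holds, so tighter cohesion could also lower the count. Caffeine and xylitol can make sucrose-grown biofilms of a *Streptococcus mutans* strain resist sonication. We do not assume that brine does this to our starter, but success with unbrined carriers cannot exclude it.

Before the main experiment, we will sonicate about three carriers from each group and examine the suspensions for aggregates and the plastic for residue by microscopy.

If both are similarly scarce, we will retain the routine and interpret lower counts as fewer culturable cells.

If either group disperses poorly, we will withhold that interpretation and first try extending sonication in increments. Because this may fail or harm cells, both groups will be imaged and plated at every increment. The main experiment will use a single routine, the shortest that disperses the more resistant group without lowering viability.

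If none meets both conditions, we will drop plate counts as the primary outcome and assess the biofilms intact.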